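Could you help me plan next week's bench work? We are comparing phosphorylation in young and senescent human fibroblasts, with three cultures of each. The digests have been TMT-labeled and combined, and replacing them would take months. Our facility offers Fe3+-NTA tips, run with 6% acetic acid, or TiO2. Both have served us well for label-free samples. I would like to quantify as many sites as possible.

Choose the Fe3+-NTA tips, but ask for gentler loading. Either material can let TMT-labeled phosphopeptides slip past in buffers that suit label-free samples, so your earlier success does not predict this yield.

Begin by labeling some expendable fibroblast digest. Load half by the facility's procedure and half in 0.5% acetic acid, made from 250 µL of glacial acid brought to 50 mL with water. Its pH should be around 3. Use it to equilibrate that tip too.

Wash each tip with 1% trifluoroacetic acid in 80% acetonitrile and then 0.5% acetic acid. Release the peptides with 200 mM ammonium dihydrogen phosphate and desalt them.

Next, dry and desalt the unbound material and washes, and give them a second enrichment in the gentle buffer. For each peptide, divide the first eluate's precursor area by the sum from both eluates. Treat this as a ceiling on recovery.

Commit the senescence pool once the rehearsal confirms which buffer retains more. This check matters because the advice rests on homemade silica tips, and your facility's resin may differ.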